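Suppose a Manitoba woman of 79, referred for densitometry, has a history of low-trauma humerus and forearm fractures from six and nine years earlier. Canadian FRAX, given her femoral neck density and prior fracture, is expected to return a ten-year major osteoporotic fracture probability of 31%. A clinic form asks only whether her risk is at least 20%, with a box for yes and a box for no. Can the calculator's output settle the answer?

A FRAX score arises from density and clinical inputs, with fracture history reduced to yes or no. Probably for that reason, Manitoba referrals with old clinical vertebral or multiple fractures have about 1.3 times their predicted major fracture risk.

Write the score as p, so that adjusted risk is 1.3p. The two give different answers at a 20% threshold only when p is below 20% and 1.3p reaches it, meaning scores from about 15.4% up to 20%. Her 31% already qualifies, and raising it cannot change that. Use the ordinary output and tick yes.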